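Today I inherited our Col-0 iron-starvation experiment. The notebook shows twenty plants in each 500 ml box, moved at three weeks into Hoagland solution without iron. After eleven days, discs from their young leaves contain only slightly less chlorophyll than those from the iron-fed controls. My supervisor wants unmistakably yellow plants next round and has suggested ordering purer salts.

Twenty plants in 500 ml leaves just 25 ml each. That rations manganese and zinc, which enter through the induced iron-uptake machinery and probably cause part of the yellowing. Purer salts would not fix that. I will repeat with one plant per 400 ml, giving each sixteen times the supply, and replicate with extra containers. Only iron comes out, while manganese, zinc and sulphate stay at full strength. Controls get identical spacing and solution changes. If young-leaf chlorophyll remains high, I will measure leaf manganese, zinc and iron before ordering anything.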